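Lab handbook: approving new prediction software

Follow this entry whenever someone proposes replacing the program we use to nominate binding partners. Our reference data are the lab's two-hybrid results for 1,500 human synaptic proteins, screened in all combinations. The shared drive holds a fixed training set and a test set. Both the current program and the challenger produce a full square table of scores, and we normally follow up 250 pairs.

Comparing overall top-250 precision is customary, but it rewards guessing homodimers, because self-pairs bind far more often than other pairs.

1. Count each list's self-pairs. A list full of them can pass cross-validation and bench retesting yet offer almost no partners.
2. Remove self-pairs from candidates and test positives, exclude training pairs, and score a new top 250. This isolates partner finding.
3. Score self-pairs separately against random and degree-ranked choices, since that is a different skill.
4. Switch programs only if the challenger wins step 2, because partners are what we need.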